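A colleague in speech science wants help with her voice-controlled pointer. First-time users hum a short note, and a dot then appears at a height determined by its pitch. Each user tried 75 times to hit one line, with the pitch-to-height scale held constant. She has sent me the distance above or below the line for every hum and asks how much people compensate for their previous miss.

I must first separate out each user's settled hums. Early misses mostly reflect learning the pitch scale, and including them would drag the compensation rate down. I'll expand a window backward from the final ten hums, one at a time through the whole series, keeping whichever gives the narrowest 95% confidence interval for the robust mean error. There I'll robustly regress error change on current error, with an intercept, and negate the slope. This rule has mostly simulation support, so I'll check that the chosen errors lie flat near zero.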